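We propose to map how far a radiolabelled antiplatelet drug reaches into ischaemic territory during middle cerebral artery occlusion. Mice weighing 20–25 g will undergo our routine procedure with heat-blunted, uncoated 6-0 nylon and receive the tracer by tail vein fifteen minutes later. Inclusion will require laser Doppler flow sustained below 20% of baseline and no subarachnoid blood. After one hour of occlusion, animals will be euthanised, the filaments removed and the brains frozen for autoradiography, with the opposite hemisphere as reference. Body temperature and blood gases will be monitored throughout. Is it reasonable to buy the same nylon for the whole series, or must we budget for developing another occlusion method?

The tracer travels from the tail vein to the territory either through collaterals or past an imperfectly seated filament. Uncoated, heat-blunted nylon seals less consistently than a silicone-coated tip, so leakage could be mistaken for collateral delivery. However, 6-0 is a conventional size for mice of 20 to 25 g, the procedure is routine here, and sustained flow below 20% will exclude substantial failures. That variability should mainly cost animals.

Could the drug itself loosen the occlusion? If platelet thrombus helps seal a bare filament, an antiplatelet agent might matter. But it arrives fifteen minutes after placement, a tracer dose would probably have little pharmacological effect, and meaningful reopening should appear on the Doppler trace even at an active dose. Platelets on the nylon might capture some label, but that tiny surface is unlikely to deplete the circulating supply.

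Perforation would let radioactive blood collect around the brain, and the subarachnoid blood exclusion deals with that. Withdrawing the filament could flood the territory with tracer in a living mouse, but here it happens after death, with no arterial pressure to drive reperfusion. Freezing then avoids the washout that fixation and solvents could cause. Some signal will be intravascular on both sides, so the map represents total drug delivered, which would be equally true with another occlusion method. Temperature and blood gas monitoring cover the obvious physiological influences on collateral flow.

I find no likely failure specific to this nylon that the design leaves uncontrolled. I am fairly confident it is reasonable to buy the same nylon for the whole series and proceed as planned, without budgeting for another method.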